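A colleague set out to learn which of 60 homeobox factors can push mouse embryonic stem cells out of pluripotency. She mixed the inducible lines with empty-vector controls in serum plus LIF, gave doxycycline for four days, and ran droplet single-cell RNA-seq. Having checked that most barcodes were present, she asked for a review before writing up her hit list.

Data like these arise from two processes, a change in expression and a competition for space in the pool. A strong factor alters expression within 12–24 hours, even in LIF. Its cells then cycle slowly and die more often while the undifferentiated cells expand. Four days of this can leave the strongest factors with too few cells to test. Her barcode check cannot exclude that, because a handful of survivors counts as present.

She should rerun the pool and make about 24 hours her main harvest. After removing the screened factors' own genes, she should compute about 50 principal components and measure each cell's distance from the control centroid. Subtracting the controls' mean distance and dividing by their standard deviation gives a score, which she can compare between each factor and controls by Mann–Whitney test at adjusted P < 0.01.

The existing sample remains useful for slower factors. Her report should show cell counts beside scores and retain hits seen only early, with individual retests for those that dwindle.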